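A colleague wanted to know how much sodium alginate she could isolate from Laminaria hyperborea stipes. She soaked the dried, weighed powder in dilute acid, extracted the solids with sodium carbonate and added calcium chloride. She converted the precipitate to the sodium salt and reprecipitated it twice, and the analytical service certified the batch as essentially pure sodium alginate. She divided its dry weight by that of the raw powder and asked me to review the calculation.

Her calculation is sound. Weight overstates alginate yield when calcium brings down other material, as it can from a very mild acid or alkali extract that holds fucoidan but little alginate. What she weighed, however, had been extracted with carbonate, reprecipitated and verified as pure, so its mass does represent sodium alginate. She should go ahead with 100 × dry product mass ÷ dry seaweed mass and report the answer as the percentage yield of isolated sodium alginate from raw stipes. No further analysis is needed for that figure.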